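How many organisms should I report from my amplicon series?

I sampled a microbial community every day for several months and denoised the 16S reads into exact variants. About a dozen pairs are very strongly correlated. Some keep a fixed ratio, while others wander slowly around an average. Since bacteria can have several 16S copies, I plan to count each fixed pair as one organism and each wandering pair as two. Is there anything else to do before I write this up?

Search both members of every pair against whole genomes, because the result can overturn either of your calls. Separate species that depend on each other can hold a fixed ratio. Copies within a cell can wander when coexisting strains carry them in different proportions.

Confirm the correlations in both counts and proportions, classify the sequences, and BLAST them against genomes of both assigned taxa and their near relatives. Keep the best full-length hit for each variant in each genome.

If a tightly correlated pair has exact hits at different loci in one genome, count one organism. Check that the read ratio resembles the copy ratio and that neither variant is ever abundant alone. If each matches a different taxon and misses the other's genomes by far more than copies normally differ (about 1% or less), count two. If they are similar but never found together, give both totals, since assemblies often lose copies.

Nobody has established error rates for these calls, so confirm crucial ones by sequencing your own isolates.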